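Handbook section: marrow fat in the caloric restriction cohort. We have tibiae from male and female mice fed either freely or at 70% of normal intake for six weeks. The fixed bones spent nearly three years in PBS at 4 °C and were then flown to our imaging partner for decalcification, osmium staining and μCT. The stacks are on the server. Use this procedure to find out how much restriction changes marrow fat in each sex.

1. List each bone's storage time, transport and processing batch. After long storage and shipping, the proximal cortex can rupture and release marrow, which thresholding mistakes for leanness.
2. Inspect all cross-sections blind to group, with contrast set to reveal the faint cortex. This step matters most. Look in the proximal shaft for a split wall with missing or escaping marrow. Narrow vascular canals and sparse staining alone do not count.
3. Label each bone intact or ruptured before interpolating contours, which can bridge a breach. Never pass a bone on good distal staining, because distal fat survives proximal rupture.
4. Segment the proximal cavity from the growth plate to the tibia-fibula junction, and the distal cavity below it, using one osmium threshold. Fat volume is voxel count × voxel volume, and fat percentage is 100 × fat volume / marrow volume. Percentages remain biased because emptied cavity stays in the denominator.
5. Tabulate ruptures by diet, sex and handling, since uneven rates can create or hide differences.
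6. Compare ruptured with intact bones by region, within sex and diet. Leakage should lower proximal and total values while sparing distal ones.
7. Base primary proximal and total results on intact bones, because the loss can conceal a strong diet effect and has no established correction. Keep undamaged distal regions if step 6 supports it. Give sample sizes per region and show ruptured bones separately.
8. If a group has no intact bones, report its proximal and total values as lower bounds. A null result there cannot exclude an effect.
9. Where opposite tibiae were frozen unfixed, check conclusions by Adipoq and Fabp4 qPCR, allowing that expression need not track volume exactly.

Evidence on the cause is thin, and neither storage nor flight is proven responsible. As a precaution, process future bones promptly and scan before shipping.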